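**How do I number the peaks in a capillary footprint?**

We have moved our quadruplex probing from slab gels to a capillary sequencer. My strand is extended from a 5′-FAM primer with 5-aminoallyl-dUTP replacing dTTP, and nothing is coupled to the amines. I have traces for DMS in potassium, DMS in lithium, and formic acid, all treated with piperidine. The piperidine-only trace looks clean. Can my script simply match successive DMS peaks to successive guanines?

**Best answer**

Add the aminoallyl-dU positions (X) to your script first. They cleave in both reactions, and changing the detector does not change the fragments. Match DMS peaks to G+X and formic acid peaks to A+G+X. Otherwise, each X peak uses up a guanine label and moves all subsequent calls another guanine toward the 3′ end. Ordinary thymines in your primer still leave gaps.

Start the alignment at a distinctive group of peaks, because the earliest fragments may be lost. Let the sequence decide whether a shared peak is G or X, and verify the counts across the resolved window. Subtract the baseline, normalise areas to each trace's total signal, and report 1 − (potassium area / lithium area) for guanines alone.

Your clean control does not rule out X peaks after acid or DMS treatment. Avoid filtering them by height, too, since the evidence for this cleavage is sparse and its intensity is not established. To check, run a dTTP version and see which peaks vanish, allowing for altered migration times.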